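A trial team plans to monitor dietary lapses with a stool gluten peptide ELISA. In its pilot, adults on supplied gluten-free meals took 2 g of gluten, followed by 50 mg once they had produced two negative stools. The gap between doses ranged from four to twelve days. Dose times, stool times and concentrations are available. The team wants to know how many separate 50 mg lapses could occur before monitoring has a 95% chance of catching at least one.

If each lapse is detected independently with probability p, all n lapses are missed with probability (1 − p)^n. The answer is therefore n = ln(0.05)/ln(1 − p), rounded up, provided monitoring samples as often as the pilot did.

The pilot's positive fraction may overstate p. Excretion after 2 g is intermittent, and peptides can return a week or more later, following several negative days. Their concentrations resemble those after 50 mg, so neither the two negatives nor the peptide level establishes the source.

Let c be the probability of such carryover. A participant tests positive when the small dose is detected, or when it is missed but old gluten appears. Assuming independence, observed positivity is q = p + (1 − p)c, giving p = (q − c)/(1 − c).

1. Time every positive from both doses. Use windows of 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. These rest on thin evidence and may differ with ordinary food or coeliac disease.

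2. Attribute positives that fall within only one window. If someone's only positives after 50 mg fall within both, record "indeterminate, possible carryover", even if negatives intervened.

3. Calculate the detection rate and n twice, counting indeterminate cases as detected and then as undetected. If everyone's windows overlap, report that the pilot cannot isolate the small dose.

4. Estimate c in participants given only 2 g, using the same negative-stool requirement and sampling times. For illustration, q = 0.65 and c = 0.25 would give p of about 0.53, raising n from three lapses to four.

5. If repeating the pilot, give 50 mg first and allow about four days. After a normal diet or gram dose, wait longer than a week and require negative stools. Two weeks is cautious but untested.

6. In that repeat, homogenise every stool and test at least two aliquots. Add urine tests to flag fresh exposure, remembering that they can miss small doses.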